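Rinsing a seedling root is supposed to remove stray bacteria so that true colonisers can be counted. Yet it also strips off the thick growth of clumping strains, and a screen based on those counts can pass over its best candidate.

Migration assays have a similar weakness. They score cells attached beneath a porous membrane, overlooking any that cross and then let go, so a treatment that weakens attachment can appear to block movement. Both scores mix the desired trait with ease of recovery.

Try the following exercise.

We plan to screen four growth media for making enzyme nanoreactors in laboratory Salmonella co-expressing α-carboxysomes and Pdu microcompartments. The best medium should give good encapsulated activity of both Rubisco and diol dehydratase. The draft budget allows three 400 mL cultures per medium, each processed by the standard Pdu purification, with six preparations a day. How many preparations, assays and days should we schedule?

To solve this, start with the score, which depends on collecting two products by one route. A product that the route misses will look poorly made. Rubisco-containing particles stand where the sheared clumps and fallen cells stood, so the obvious twelve preparations could lead us to reject all four media.

The resemblance is one of pattern only, since the basis of this selectivity is unknown. Although the compartments have similar dimensions and shell proteins in common, each standard purification from Salmonella captures its own activity with the other undetectable. Grow 800 mL per culture, split it before lysis, and run both protocols unchanged, assaying both enzymes in every preparation. Schedule twenty-four preparations, forty-eight assays before technical repeats, and at least four purification days.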